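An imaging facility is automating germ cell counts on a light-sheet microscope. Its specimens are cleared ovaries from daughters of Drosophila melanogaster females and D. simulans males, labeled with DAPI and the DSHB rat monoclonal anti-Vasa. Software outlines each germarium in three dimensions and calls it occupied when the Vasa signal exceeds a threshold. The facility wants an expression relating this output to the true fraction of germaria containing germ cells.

A positive call requires both germ cells and detectable antigen. Ignoring false positives, measured occupancy = true occupancy × d, where d is the detection probability.

This monoclonal binds melanogaster Vasa but not simulans Vasa, the only form detectable in these hybrids from germarium through stage 3. Thus d can approach zero on any microscope, and lowering the threshold cannot restore it.

Restain with an antibody validated on both parents' germaria, and set thresholds on hybrid germaria. Because the evidence across strains is thin, estimate the monoclonal's d by co-staining: divide double-positive germaria by all those positive with the validated antibody.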